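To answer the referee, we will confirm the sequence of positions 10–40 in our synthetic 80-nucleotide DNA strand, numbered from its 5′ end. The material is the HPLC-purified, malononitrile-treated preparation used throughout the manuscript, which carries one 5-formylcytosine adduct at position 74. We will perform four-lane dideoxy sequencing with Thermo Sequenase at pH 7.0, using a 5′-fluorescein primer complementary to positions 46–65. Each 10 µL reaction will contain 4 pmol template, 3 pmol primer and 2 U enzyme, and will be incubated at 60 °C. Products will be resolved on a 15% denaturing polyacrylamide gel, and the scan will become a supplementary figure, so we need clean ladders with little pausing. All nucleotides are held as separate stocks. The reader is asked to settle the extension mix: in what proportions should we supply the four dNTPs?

The tempting move is to adjust the mix for the adduct, since malononitrile-modified 5-formylcytosine tends to pair with adenine and might slow a polymerase. Before doing that, we should trace where the enzyme goes. The primer binds antiparallel to positions 46 to 65, placing its 3′ end opposite 46. Extension therefore copies 45, then 44, and continues to position 1. Position 74 lies in the template's 3′ overhang, nine bases beyond the other end of the primer, so it is neither copied nor part of the primer site.

Could this preparation still behave differently from an untreated strand? Malononitrile reacts selectively with the formyl group, so we have no reason to expect altered bases in the region being read, and purification should leave little reagent. Secondary structure could cause pauses, but we are given no sequence suggesting it, and 60 °C helps to melt short hairpins. A pH of 7.0 is below the enzyme's usual optimum and may slow extension, but we need only 45 additions, and a general slowdown would not call for favouring one base. Skewing the pool could instead promote misincorporation or pausing at the scarcer nucleotides, and would alter termination unless we rebalanced the dideoxynucleotides.

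We should also check that the bands will be readable. With a 20-nucleotide primer, position 40 gives a 26-nucleotide product and position 10 gives a 56-nucleotide product. Both suit a 15% gel and run clear of the 65-nucleotide runoff.

We will supply dATP, dCTP, dGTP and dTTP in equal proportions, 1:1:1:1, in all four lanes, with the appropriate ddNTP added to each. I am very confident that the adduct requires no change to that mix.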